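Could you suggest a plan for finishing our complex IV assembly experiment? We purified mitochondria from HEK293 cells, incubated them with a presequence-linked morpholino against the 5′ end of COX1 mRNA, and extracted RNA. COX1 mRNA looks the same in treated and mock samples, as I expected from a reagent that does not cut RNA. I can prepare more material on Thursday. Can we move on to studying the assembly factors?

Label newly made proteins in Thursday's preparation, and go ahead if COX1 synthesis is selectively blocked. Your reading of the RNA is right. A blocking morpholino can rapidly and strongly deplete COX1 mRNA when given to cultured human cells, but you treated purified mitochondria, where silencing leaves transcript levels unchanged. You therefore have no depletion to correct for. If you later treat intact cells, measure each target's RNA again. The loss there may stem from impaired translation, but labs disagree on whether inhibiting translation lowers this transcript.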